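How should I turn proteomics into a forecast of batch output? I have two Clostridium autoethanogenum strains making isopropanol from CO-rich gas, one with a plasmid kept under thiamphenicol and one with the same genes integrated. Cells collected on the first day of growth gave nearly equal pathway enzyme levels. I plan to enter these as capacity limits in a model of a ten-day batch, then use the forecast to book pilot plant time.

Enzyme levels that agree in early growth can diverge by stationary phase, and plasmid expression can fall despite selection. Your forecast could therefore overrate the plasmid strain for much of the batch.

Before modeling, rerun triplicates with matched pH and antibiotic exposure, where resistance permits. Harvest as each strain plateaus, with gas still available and before density drops. If affordable, also sample those cultures in early exponential phase: late divided by early abundance, when clearly below one, shows fading. The link to output is only correlative, so confirm with final titers before booking.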